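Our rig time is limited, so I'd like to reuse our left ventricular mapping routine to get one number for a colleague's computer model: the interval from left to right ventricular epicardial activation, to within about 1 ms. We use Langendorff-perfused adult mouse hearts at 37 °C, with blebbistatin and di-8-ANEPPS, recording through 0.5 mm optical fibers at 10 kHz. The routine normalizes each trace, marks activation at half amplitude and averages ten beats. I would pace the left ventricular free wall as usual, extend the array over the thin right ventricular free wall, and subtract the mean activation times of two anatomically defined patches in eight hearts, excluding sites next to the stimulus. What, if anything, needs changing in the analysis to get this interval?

The target is a difference between two surface activation times, so errors shared by both patches cancel, while errors specific to one remain. Sampling at 10 kHz gives 0.1 ms steps, and di-8-ANEPPS responds much faster than the required millisecond. Blebbistatin suppresses motion in both ventricles, and excluding sites near the electrode removes direct stimulus effects. At roughly 0.5 m/s, a wave crosses a fiber's width in 1 ms, but this blurring is approximately symmetric and barely moves the midpoint.

The dye and light, however, also reach tissue below the surface. Perfused dye stains the whole heart, and fluorescence is collected from depths of several hundred micrometers or more. On the left, that volume lies within one continuous wall. The mouse right ventricular free wall is only about 0.3 to 0.5 mm thick and can lie close against the septum in an unloaded heart. A fiber there may therefore record two separate structures.

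During left ventricular pacing, the septum and right free wall may activate several milliseconds apart, producing a stepped or broadened upstroke. Half amplitude then depends on their relative brightness. For example, if an earlier septal component supplies 40% of the signal, the threshold is crossed only one sixth of the way up the free wall's component. Above 50%, it marks the septum itself. The actual share is unmeasured, but the bias could exceed 1 ms, and neither normalization nor averaging across beats and hearts removes it. Taking the steepest slope alone could also select the wrong structure.

The right ventricular marking rule therefore needs to change. Examine the upstrokes and their derivatives with minimal smoothing, fit two components where present, and time the free wall component at its own midpoint. Identify it by continuous propagation from the neighboring epicardium, rather than by size or order, and exclude sites where the assignment is ambiguous. Retain ordinary half amplitude for clean single upstrokes, then subtract the patch means as planned.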